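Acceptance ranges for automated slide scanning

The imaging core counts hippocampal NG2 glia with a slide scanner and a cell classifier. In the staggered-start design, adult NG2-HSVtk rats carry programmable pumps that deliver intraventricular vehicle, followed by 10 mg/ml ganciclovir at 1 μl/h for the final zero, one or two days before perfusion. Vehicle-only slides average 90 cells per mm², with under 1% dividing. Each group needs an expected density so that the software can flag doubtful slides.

Drug delivery continues right up to perfusion in this design, so glia that divide to replace dead neighbors also meet ganciclovir. That probably explains how a mostly resting population can disappear in two days.

1. Confirm the dose as 10 mg/ml × 1 μl/h × 24 = 240 μg daily, because lower doses act more slowly.
2. Enter about 90 × 0.15, or 14 cells per mm², for one day. Allow a broad range, because animals vary greatly during the decline.
3. Enter less than 1 cell per mm² for two days, since loss should exceed 99%. A moderate target influenced by resting division would cause successful ablations to be rejected as failed stains.
4. Require both NG2 and Olig2 in the classifier, because NG2 alone also picks up pericytes and debris.
5. Report each hemisphere separately, because the cannulated side loses more cells.
6. Hand-count the first batch alongside vehicle slides before locking these ranges. Outcomes are mixed across laboratories, and our colony may behave differently.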